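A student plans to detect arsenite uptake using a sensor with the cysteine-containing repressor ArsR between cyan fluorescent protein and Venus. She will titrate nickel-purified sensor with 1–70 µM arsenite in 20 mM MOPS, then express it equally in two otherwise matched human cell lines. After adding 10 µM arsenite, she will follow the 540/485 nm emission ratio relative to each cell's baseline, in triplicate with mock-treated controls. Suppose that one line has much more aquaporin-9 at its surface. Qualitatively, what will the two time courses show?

At physiological pH, arsenite is mainly uncharged arsenous acid, which passes through aquaporin-9. More surface channel therefore gives greater initial influx at the same external concentration. With equal sensor expression, the line with more aquaporin should accumulate bound sensor sooner.

Cytoplasm differs from MOPS buffer in ways that could affect the readout. Salts, ATP and crowding may shift the resting ratio or response range, and millimolar glutathione binds some arsenite. However, these influences are shared by the matched lines, and normalising to each cell's baseline reduces resting differences. To erase the comparison, they would have to suppress the response almost entirely. That is unlikely for ArsR, which naturally senses arsenite in crowded, glutathione-rich cytoplasm, where reducing conditions keep its cysteines available. They do mean that the buffer titration cannot be assumed to give exact intracellular concentrations.

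Sensor saturation or equilibration could also hide a permeability difference at late times. Hiding it throughout would require even the low-aquaporin line to finish responding before the first few images, which is unlikely with recording started at addition.

Both lines should therefore move away from baseline in the direction seen in the purified-sensor titration, downward if binding reduces FRET, while mock-treated cells remain roughly flat. The aquaporin-9-rich line should change earlier and more steeply, and level off sooner. The other should follow more slowly, approaching a similar plateau given enough time, although appreciable efflux could leave its response smaller. The initial slope or time to half-response will show the faster uptake most clearly.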